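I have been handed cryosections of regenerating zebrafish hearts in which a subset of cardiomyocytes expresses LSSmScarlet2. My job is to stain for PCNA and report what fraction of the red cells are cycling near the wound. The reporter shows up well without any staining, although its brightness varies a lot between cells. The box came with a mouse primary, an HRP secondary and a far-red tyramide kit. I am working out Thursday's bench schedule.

What stands out is the HRP secondary paired with a large Stokes shift red protein that I must see by its own light. HRP staining normally begins with a peroxide block, and even 0.3% H₂O₂ for 15 minutes at room temperature can extinguish LSSmScarlet2. Diluting down from 3% would not protect my denominator, and partial loss would leave me scoring only strong expressers.

So I will design the stain without that block. My first choice is a far-red fluorophore-conjugated secondary. I will wash in PBS three times for 5 minutes, block for an hour in 5% normal serum with 0.3% Triton X-100, add the primary, then wash and apply the secondary.

If PCNA is too faint, I will pilot tyramide with no peroxide block. A section given tyramide but no HRP conjugate will tell me whether endogenous activity matters, which it might with blood trapped in a heart. The reaction buffer itself holds about 0.0015–0.003% peroxide. Reporter survival at that dose is not established, so I will test that step too and develop briefly.

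If background forces me to block, I cannot trust native fluorescence afterwards. I would either photograph the reporter first and register the stained images to those pictures, or use an antibody validated against LSSmScarlet2 and raised in something other than mouse.

Before using the whole box, I will image the same cells before and after the complete procedure, including any antigen retrieval, at identical settings. A neighbouring section will sit in buffer alone. Retention is (cell intensity after − background after) / (cell intensity before − background before). The exact loss in fixed tissue is uncertain, so I need that number from these hearts. I will also recount the faint cardiomyocytes, because they would vanish first.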